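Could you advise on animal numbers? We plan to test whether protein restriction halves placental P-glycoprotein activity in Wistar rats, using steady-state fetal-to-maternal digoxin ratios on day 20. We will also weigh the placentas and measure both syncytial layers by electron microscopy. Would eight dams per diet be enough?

That depends on whether your probe must cross the membrane you care about. Traffic that can detour around a pump barely registers its loss, so a power calculation can assume a signal that isn't there.

In mice, P-glycoprotein sits between the two syncytial layers, and digoxin probably slips past through gap junctions connecting them. Halving activity late in gestation predicts a rise of only 17%, against 75% for bulky, lipophilic paclitaxel. Rats share that architecture, so I suspect eight dams would give you a false negative, though the mouse figures may not transfer.

Pilot both drugs at plateau, with and without full inhibition, and take the fold rise in each plasma ratio as R. Then power the study for a fold change of R/[1 + 0.5(R − 1)]. Budget for paclitaxel, including equilibrium dialysis of maternal and fetal plasma on each diet to correct for protein binding.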